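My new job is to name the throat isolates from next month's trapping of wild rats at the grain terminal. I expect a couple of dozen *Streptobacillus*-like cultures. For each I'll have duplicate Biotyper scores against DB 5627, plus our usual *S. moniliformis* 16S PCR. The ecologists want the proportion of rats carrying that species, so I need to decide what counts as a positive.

A score comes from comparing a colony's protein peaks with stored spectra, and our only stored *Streptobacillus* is *S. moniliformis*. A band comes from primers binding well enough to amplify. One sister lineage is known to clear 2.0 on this library, and relatives can give the band too. Counting double positives could therefore inflate my estimate and conceal a second species.

I'll log everything as "*Streptobacillus* sp." and read roughly 1,480 bases of 16S. Against the type strain, I'm looking for 99.8–100%, whereas about 98–98.6% suggests a sister. Next I'll join *groEL*, *recA* and *gyrB* for a maximum-likelihood tree, with 100 bootstraps, type strains and confirmed isolates. Doubtful cases go to two-way average nucleotide identity, where species divide at 95–96%.

I can't borrow a correction factor, since the error rate isn't established and labs get different results. My first sequencing batch will check our setup with several high scorers and a verified control.

A rat counts as positive only when its isolate sits inside the *S. moniliformis* cluster.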